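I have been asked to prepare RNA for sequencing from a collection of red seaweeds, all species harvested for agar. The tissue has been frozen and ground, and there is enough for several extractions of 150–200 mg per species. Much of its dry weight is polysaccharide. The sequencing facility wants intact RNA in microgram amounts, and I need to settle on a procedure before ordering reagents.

RNA recovery from seaweed follows lineage more closely than polysaccharide content. Browns carry phenolics and viscous alginate, which probably explains why they need CTAB and lithium chloride. Agar-producing reds have fewer interfering compounds, so my priority is stopping RNases quickly and avoiding long precipitations.

I will therefore use guanidine lysis and a silica column, which a standard plant RNA kit provides. I vortex the still-frozen powder in the guanidine buffer, spin out debris, add ethanol to the clear supernatant as directed, then bind, wash and elute. DNase treatment follows. I can expect roughly four or more times the RNA that CTAB would give, generally with better integrity. All that agar is no reason to order a specialist polysaccharide kit either, as it may recover very little.

The evidence covers few species, and season could matter, so I will pilot each species in triplicate from one batch of powder. Among methods that yield enough, I will choose on integrity, looking for a 28S/18S ratio of at least 1.0.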